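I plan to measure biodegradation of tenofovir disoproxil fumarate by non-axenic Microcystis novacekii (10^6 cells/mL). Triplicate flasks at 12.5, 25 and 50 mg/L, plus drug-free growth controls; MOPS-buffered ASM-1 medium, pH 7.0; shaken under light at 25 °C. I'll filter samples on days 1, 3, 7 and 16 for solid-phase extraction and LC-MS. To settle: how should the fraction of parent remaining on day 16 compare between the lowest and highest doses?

The comparison depends on what removes the parent. If saturable enzymes dominated, or the highest dose inhibited the culture, a larger fraction would remain at 50 mg/L than at 12.5 mg/L.

Tenofovir disoproxil, however, is a prodrug with two labile carbonate ester groups. It hydrolyses in neutral water without cells, first to the monoester and then more slowly towards tenofovir. To be negligible over 16 days, this reaction would need a half-life of months. At pH 7 and 25 °C, a rough expectation is days to a week or so. Half-lives of three and seven days would leave about 2% and 20%, respectively, before any microbial contribution. Because hydrolysis is pseudo-first-order, those fractions are independent of starting dose.

Photosynthesis could accelerate the reaction by raising the pH, creating a dose difference if growth also differed. MOPS should limit this, although pH is worth recording at each sampling. Esterases from the cyanobacterium and its accompanying bacteria may add further loss, but the drug-free controls cannot separate that from chemical breakdown.

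The fraction remaining on day 16 should therefore be low and similar at both doses, possibly near the quantification limit, with hydrolysis accounting for much of the loss. That result would not demonstrate biodegradation. Sterile medium with drug at each dose should be incubated under the same light and pH, with day-zero samples and measurement of the monoester and tenofovir. Only loss beyond those controls, best resolved on days 1 to 7, can be credited to the culture.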